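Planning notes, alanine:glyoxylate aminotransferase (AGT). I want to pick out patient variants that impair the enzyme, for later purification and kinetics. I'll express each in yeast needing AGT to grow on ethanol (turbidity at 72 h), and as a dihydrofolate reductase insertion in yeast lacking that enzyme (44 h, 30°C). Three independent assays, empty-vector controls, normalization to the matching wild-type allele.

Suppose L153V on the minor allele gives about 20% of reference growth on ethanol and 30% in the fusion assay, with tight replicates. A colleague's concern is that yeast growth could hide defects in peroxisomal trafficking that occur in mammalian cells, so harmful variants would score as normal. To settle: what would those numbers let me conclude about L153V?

Your colleague is right that yeast can miss mammalian mistargeting, but that would make a harmful variant look normal. L153V would already score as impaired, and an additional trafficking defect wouldn't undo that. The concern matters for variants that grow well.

What else differs between variant and reference? The minor allele is itself less stable, so comparison with the major allele would blame L153V for some of its background's weakness. Your matching wild type removes that. It doesn't cancel an interaction between the two, though, so L153V could be milder on the major allele.

Nor does normalization cancel nonlinearity between enzyme activity and endpoint turbidity. That could shift the percentages considerably, but is unlikely to create deficits of 70 to 80% under two different selections. A reference that had already plateaued would tend to understate them.

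You could conclude that L153V substantially impairs AGT on the minor allele in yeast, probably through reduced folding or stability, since the fusion reports on those without needing AGT catalysis. The numbers don't mean 20% residual activity or exclude an additional catalytic defect. Take it forward alongside minor-allele wild type, measuring soluble yield and thermal stability as well as kinetics.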